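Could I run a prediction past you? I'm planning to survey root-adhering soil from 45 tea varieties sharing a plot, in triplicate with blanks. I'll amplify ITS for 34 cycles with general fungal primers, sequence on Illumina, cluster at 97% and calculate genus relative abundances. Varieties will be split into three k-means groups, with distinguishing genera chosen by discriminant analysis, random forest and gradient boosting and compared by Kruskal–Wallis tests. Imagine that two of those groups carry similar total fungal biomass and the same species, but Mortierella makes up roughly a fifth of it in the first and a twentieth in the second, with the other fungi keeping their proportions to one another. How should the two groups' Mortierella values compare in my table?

I first wonder whether Mortierella suits a method built largely around ascomycetes and basidiomycetes. Reading ITS counts as biomass assumes comparable cell breakage, primer matching and ribosomal copies per unit of tissue. Mortierella is an early-diverging fungus with multinucleate hyphae, so I wouldn't assume an average yield. However, it extracts and amplifies readily from soil with common fungal primers, so I don't expect it to drop out. Stray tea DNA should mainly cost reads, provided plant sequences are removed before calculating proportions.

Could that bias, over 34 cycles, erase or reverse the difference? Both groups contain the same species, and the other fungi keep their mutual proportions, so approximately the same bias factor applies to both. The true odds of Mortierella to everything else are 1:4 and 1:19, a ratio of 4.75, and a shared multiplier leaves that ratio intact. If Mortierella yields twice the average, I get about 33% and 10%. If it yields half, I get 11% and 2.6%. Late-cycle saturation might compress the contrast somewhat, but erasing it would take a nearly fivefold bias specific to one group, and I see no source for that. Equal total biomass also rules out a rise caused merely by other fungi disappearing.

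My remaining reservation is that, if the k-means groups come from these same abundances, the Kruskal–Wallis p-values are not independent confirmation. That affects how I would describe significance, but the difference you have stipulated is real.

I'd expect your table to show Mortierella clearly higher in the first group, by roughly three- to fivefold. The values would be near 20% and 5% if its yield is average, but I'd label them as shares of fungal reads, since they need not match biomass percentages. The other genera should be correspondingly a little lower in the first group.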